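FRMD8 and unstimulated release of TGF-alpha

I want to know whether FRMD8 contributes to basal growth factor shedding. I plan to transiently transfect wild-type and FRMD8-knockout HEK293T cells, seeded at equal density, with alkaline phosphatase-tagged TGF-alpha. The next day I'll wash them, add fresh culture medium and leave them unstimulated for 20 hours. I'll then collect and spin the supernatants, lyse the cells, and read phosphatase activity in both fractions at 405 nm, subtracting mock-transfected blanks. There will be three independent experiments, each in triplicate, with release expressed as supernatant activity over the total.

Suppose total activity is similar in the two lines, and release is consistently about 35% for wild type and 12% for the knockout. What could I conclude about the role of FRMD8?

A 20-hour collection is long enough for dying cells to add phosphatase to the medium, and the assay cannot tell that from cleaved TGF-alpha. To explain your gap, though, roughly a quarter of the transfected wild-type cells would have to disintegrate while the knockouts stayed intact, in every experiment. That would be an obviously sick culture, and it is unlikely when both lines receive the same transfection and fresh medium. The reporter is also membrane-anchored, so the spin removes what is carried on detached cells and large debris. Leakage might add a little background to both lines, but it is no plausible explanation for 35% against 12%.

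You could conclude that FRMD8 promotes basal shedding of TGF-alpha in HEK293T cells. Release in the knockout is about a third of the wild-type value, a drop of 23 percentage points. Similar total activity shows that the knockout makes the reporter just as well, expressing release as a fraction corrects for well-to-well differences in transfection, and the mock blanks remove phosphatase contributed by the cells and serum.

The remaining 12% means that some release continues without FRMD8. The result fits FRMD8's role in stabilising the iRhom–ADAM17 complex, since ADAM17 is the main TGF-alpha sheddase, although this assay measures release without identifying the protease. Report the three experiment means as your replicates, and state that losing FRMD8 reduces unstimulated release by about two-thirds.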